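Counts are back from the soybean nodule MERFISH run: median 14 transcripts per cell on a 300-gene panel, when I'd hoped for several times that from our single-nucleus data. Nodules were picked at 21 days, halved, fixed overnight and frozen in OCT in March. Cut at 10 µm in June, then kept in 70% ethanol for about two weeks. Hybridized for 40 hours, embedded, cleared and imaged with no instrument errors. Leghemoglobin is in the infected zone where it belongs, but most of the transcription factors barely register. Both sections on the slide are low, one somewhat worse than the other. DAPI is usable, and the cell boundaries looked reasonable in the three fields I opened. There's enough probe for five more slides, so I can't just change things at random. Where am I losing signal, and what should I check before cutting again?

My best bet is degraded or poorly accessible RNA from the tissue preparation, followed by optical crowding or autofluorescence. Leghemoglobin is so abundant that it can look right despite very poor detection. Three months at minus 80 °C and two weeks in cold ethanol are normally fine.

Start with the data you have. Check the fraction of transcripts assigned to cells across both sections. If many lie over tissue but outside masks, or large infected cells are split up, resegment. Then compare counts with your single-nucleus data gene by gene and zone by zone, excluding leghemoglobin. Sum only the panel genes, since a list rich in transcription factors may predict fewer counts than you hoped.

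Where the loss occurs is your best clue. A deficit everywhere, including cortex, suggests RNA quality or access. A deficit confined to infected cells, with merged spots in the raw images, suggests crowding. If leghemoglobin is barcoded in the panel, ask the supplier about removing or suppressing those probes before using more. Diffuse glow with a high blank barcode rate suggests autofluorescence, which calls for photobleaching for three hours or more and thorough clearing. Cell walls may keep cleared tissue visible, so judge both steps by the fall in fluorescence at matched settings, and recheck on the run day.

Before cutting slides, measure DV200 on curls from the same block, using an extraction for fixed tissue. Above about 60% is reassuring, 40 to 60% is marginal, and below 40% I would collect again, halving nodules straight into cold, fresh 4% PFA and vacuum infiltrating. Good RNA points toward access, limited by cell walls or overnight crosslinking.

Test that with inexpensive smFISH against one moderately expressed gene, comparing your current preparation with mild cellulase and pectinase treatment and, if available, nodules fixed for three to four hours. Then spend one panel slide on the winner, keeping four in reserve. If the transcription factors remain sparse, pool counts by cell type or zone.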